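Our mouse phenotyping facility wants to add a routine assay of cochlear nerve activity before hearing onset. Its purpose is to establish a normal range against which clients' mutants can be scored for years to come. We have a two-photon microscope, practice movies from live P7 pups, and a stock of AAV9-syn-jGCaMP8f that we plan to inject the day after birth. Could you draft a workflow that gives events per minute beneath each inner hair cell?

Each event begins when a hair cell releases glutamate and calcium rises in a tiny afferent ending. You count it only if that ending holds enough indicator to lift the flash above noise. After neonatal injection of your vector, expect rates around a tenth of those from transgenic labelling, probably because expression is weak. Your normal range would largely describe your detection limit.

Build the assay on Snap25-GCaMP6s, or NeuroD1-Cre with Cre-dependent GCaMP6f, and cross clients' mutants to the same reporter. Save the virus for all-or-nothing questions in identically injected groups, reporting lower bounds.

1. At P4–P9, open the bone over the apex while keeping the duct's membranes intact. Tears make supporting-cell calcium waves larger and longer.
2. Film each field for five minutes or more, covering both the busier pillar side and the modiolar side.
3. Replace frames blurred by breathing so that timing is kept, register lateral drift, and interpolate traces over the gaps.
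4. Apply top-hat filtering and Voronoi-Otsu labelling to the mean image. Give each ending to its nearest hair cell, settling doubtful cases by trace correlation.
5. Compute (F − F0)/F0, with F0 as resting fluorescence. Count peaks that exceed twice the trace's standard deviation and last over 200 ms at half height.
6. Divide counts by minutes recorded. For hair cell rates, first pool the endings and merge peaks within one second.
7. Report the active share of visible endings alongside recording length.

Expect around four endings per hair cell in a plane and one or two pooled events a minute, with wide scatter. If you get several times fewer events, graph rate against resting brightness and noise.

Evidence for the viral shortfall is limited and does not separate sensor, delivery and strain. Another vector might work, so benchmark it against your reporter. Even reporters can miss events, and their transients are not spike counts.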